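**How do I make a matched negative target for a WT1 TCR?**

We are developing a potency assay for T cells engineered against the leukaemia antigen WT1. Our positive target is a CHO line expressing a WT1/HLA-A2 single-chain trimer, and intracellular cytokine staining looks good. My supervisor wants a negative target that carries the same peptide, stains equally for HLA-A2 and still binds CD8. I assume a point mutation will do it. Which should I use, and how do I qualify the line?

**Best answer**

Start with V152E in the α2 helix. Count from the mature heavy chain, ignoring the leader, peptide, linkers and β2-microglobulin.

A literature search will point you towards K66A, since it disrupts many A2-restricted TCRs. However, hotspots mapped with one peptide often fail with another, and T cells can respond well to a damaged ligand. K66A can also lower trimer expression, possibly by weakening peptide binding, and the tether is no guarantee against that. You could get a negative target that both stimulates and has the wrong density. V152E can silence unrelated TCRs while allowing normal surface levels.

Here is how to qualify it.

1. Put V152E in the WT1 trimer. If you can afford more constructs, screen other helix substitutions alongside it. All need the WT1 peptide, or there is no recognition to lose.
2. Transfect transiently, including wild-type and untransfected controls, and coculture with your T cells for about three hours.
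3. Stain for CD107a, IFN-γ and TNF. Reject any mutant that leaves even one above the untransfected background.
4. Retest in stable clones with high HLA-A2 levels matched to your positive target. If you verify peptide display with a TCR-like antibody, include an irrelevant-peptide trimer, as these antibodies can cross-react at high density.
5. Put the mutation in a nonstimulatory trimer and coexpress it with a little wild-type WT1 trimer. It should raise the response above that to the agonist alone. This effect, coagonism, is your CD8 check.

Don't use D227K/T228A instead. It removes CD8 binding and looks silent alone, but activation returns when nonstimulatory HLA-A2 on that cell supplies the binding.

The evidence for V152E is narrow, covering two specificities in CHO cells with activation as the readout, so don't assume it holds for your TCR or another allele. It may also alter the peptide's conformation, and it isn't inert on cells that also present agonist.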